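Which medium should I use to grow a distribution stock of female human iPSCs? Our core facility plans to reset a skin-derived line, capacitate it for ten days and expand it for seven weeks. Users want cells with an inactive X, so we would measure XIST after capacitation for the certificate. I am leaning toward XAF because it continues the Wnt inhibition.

A certificate based on that early measurement could promise marks that the shipped cells no longer carry. In chemically reset H9-EOS cultures, inactive X marks are lost faster in XAF than in E8. Bulk XIST is gone by about seven weeks in XAF, whereas in E8 it stays near its three-week level. Your iPSCs are a different line, so take this as a reason to check.

Freeze vials straight after capacitation, and save RNA and fixed coverslips. Put the main stock in E8, feeding daily, and run a little of the same batch in XAF with the same passaging reagent. Follow XIST by qPCR every few passages. At three and seven weeks, compare both cultures with baseline using H3K27me3 staining and RNA-FISH for XIST and XACT. Call a cell eroded when both the XIST cloud and the H3K27me3 domain are missing. XACT can remain on an X bearing both, so it should not fail a cell by itself.

Even E8 cultures can erode eventually. Grow your stock in E8, freeze it as soon as you have enough, and certify it on the marks present at harvest.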